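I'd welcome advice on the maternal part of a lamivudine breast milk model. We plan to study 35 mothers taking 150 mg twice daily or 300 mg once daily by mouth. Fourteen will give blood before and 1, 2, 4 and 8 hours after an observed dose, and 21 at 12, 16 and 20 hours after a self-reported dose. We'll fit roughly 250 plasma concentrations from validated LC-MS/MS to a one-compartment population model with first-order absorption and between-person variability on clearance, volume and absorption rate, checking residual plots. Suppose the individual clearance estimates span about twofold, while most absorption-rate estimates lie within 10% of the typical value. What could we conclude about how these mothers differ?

I picture a lamivudine dose dissolving, leaving the stomach and crossing the intestine quickly, with plasma levels peaking at around an hour. By the first post-dose sample, most absorption is over. By 12 hours, the remaining molecules are being redistributed and renally cleared, with essentially no trace of how quickly they entered.

So 21 mothers supply almost no absorption information, and the other 14 supply little. The model will pull their individual estimates towards the typical value. This shrinkage is probably large: absorption half-lives of 10 and 20 minutes differ twofold, yet mean about 98% and 88% absorbed at one hour, easily confused with volume differences and residual error. Residual plots could still look excellent.

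I also wonder about self-reported dose times. An hour's error shifts a late concentration by roughly 10–20%, which could widen the clearance spread but is unlikely to create all of it.

I would conclude that apparent clearance, which includes bioavailability, varies roughly twofold, but I could not conclude that the mothers absorb at similar rates. That clustering most likely reflects the schedule. I would report shrinkage and uncertainty in the absorption variance, dropping that term if unsupported. If absorption differences matter, I would add samples at about 15, 30 and 45 minutes after observed doses.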